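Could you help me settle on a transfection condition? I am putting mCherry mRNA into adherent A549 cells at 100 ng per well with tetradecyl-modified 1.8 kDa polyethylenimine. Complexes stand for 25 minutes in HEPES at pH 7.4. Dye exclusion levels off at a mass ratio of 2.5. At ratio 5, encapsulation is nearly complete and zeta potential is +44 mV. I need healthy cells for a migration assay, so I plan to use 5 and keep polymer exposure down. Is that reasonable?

Your chosen ratio is only twice the binding threshold, and you have no diameter for it. With lipid-modified polyethylenimine, that can leave micron-sized aggregates despite excellent encapsulation and +44 mV. They probably settle and raise the dose cells receive, so ratio 5 could be both brighter and more toxic than ratio 20.

1. Prepare ratios 5, 10 and 20 at 100 ng RNA per well. Size them at 25 minutes, ideally in medium too. Read the diameter itself, since aggregates can have an acceptable polydispersity index.
2. Measure viability alongside mCherry.
3. Remake any aggregated preparation at pH 5.4 without changing its composition. Include wells receiving only buffer or only polymer. If size drops and viability returns, aggregation is implicated, though pH may affect more than size.
4. Choose among dispersed, well-tolerated conditions using your migration assay. Try more polymer before adopting acidic mixing, which can weaken delivery.

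The evidence for this behavior is narrow, so let your own measurements set the cutoff. If everything is dispersed, free polymer may well be your main source of toxicity.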